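An effect that rises and subsides between observations leaves little trace in the data.

A local chemical lesion can remove most serotonin from a rat's orbitofrontal cortex. Within about three months, levels can return to normal, probably because fibers regrow. Tissue assayed after lengthy behavioral testing then suggests that the lesion never worked.

Manganese injected into mouse cortex makes connected regions bright on MRI. Some brighten within hours and dim by the following day, probably because removal outstrips delivery. A next-day scan understates those connections. The mechanisms differ, but both measurements arrive too late.

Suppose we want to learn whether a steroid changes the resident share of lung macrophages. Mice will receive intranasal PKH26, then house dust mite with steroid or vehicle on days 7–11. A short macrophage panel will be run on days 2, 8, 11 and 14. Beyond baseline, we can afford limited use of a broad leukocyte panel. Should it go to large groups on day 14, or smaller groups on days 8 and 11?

The first option surveys the other cell types only after the stimulus ends, when a temporary change may be over.

| Part | Lesion | MRI | Lung |
|---|---|---|---|
| Trigger | Infusion | Injection | Allergen |
| Passing effect | Low serotonin | Bright target | Labeled dendritic cells |
| False reading | Failed lesion | Weak connection | Macrophage-only dye |

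Dendritic cell uptake is a particular fact about this model, possibly due to engulfment. If these cells enter a macrophage gate, they inflate the resident share, and a steroid effect on them could be misassigned.

Choose days 8 and 11, because specificity needs testing during allergen exposure. Use three or four labeled mice per treatment, labeled saline controls and an undyed challenged mouse. Separate dendritic cells by CD64 and MerTK, as negative monocytes and granulocytes cannot exclude transfer. Treat day 2 interstitial labeling as a baseline to measure, and accept a steroid effect only if it survives strict dendritic cell exclusion.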